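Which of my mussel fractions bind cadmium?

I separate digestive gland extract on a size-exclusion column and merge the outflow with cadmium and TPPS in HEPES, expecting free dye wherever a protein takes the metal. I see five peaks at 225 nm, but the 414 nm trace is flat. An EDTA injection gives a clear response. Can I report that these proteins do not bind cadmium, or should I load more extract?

Call that run inconclusive and repeat it with 0.1% SDS in the reagent. Proteins can bind metal-free TPPS and move its absorbance to longer wavelengths. Free dye at 414 nm is only 18 nm from Cd–TPPS at 432 nm, so released dye can pass for intact complex. SDS suppresses this interaction, whereas loading more extract will probably worsen it. Your EDTA injection could not reveal the problem because it contained no protein.

1. Make 50 mM HEPES–NaOH, pH 8.0, with 2 µM TPPS and 6 µM cadmium sulfate. Once the 432 nm band forms, add SDS to 0.1%.
2. Scan cadmium-free dye alone, with extract, with SDS, and with both. Starting from 0.1%, choose the lowest SDS level that holds the peak at 414 nm at your heaviest protein load.
3. Run 0.1 mg/mL lysozyme as a nonbinder. Also add EDTA to reagent containing your extract, and confirm that the 414 nm peak appears.
4. Keep the column free of detergent and introduce the reagent downstream. Follow protein at 225 nm and released dye at 414 nm.
5. Check dye recovery and complex stability at your actual flow ratio, since merging dilutes the SDS and may alter the pH.
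6. Collect fractions in another run without reagent. Test any protein you purify at about 0.05 mg/mL, with the final reagent concentrations above. Scan from 400 to 450 nm for a rise at 414 nm and a fall at 432 nm relative to a protein-free blank.

The recipe is qualitative and has had little validation, and proteins are only assumed to stay folded in it. You could still miss weak, slow or detergent-sensitive binders, and spare cadmium can fill scarce sites without freeing dye. Confirm hits and important negatives without dye or detergent, for instance by isothermal titration calorimetry.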